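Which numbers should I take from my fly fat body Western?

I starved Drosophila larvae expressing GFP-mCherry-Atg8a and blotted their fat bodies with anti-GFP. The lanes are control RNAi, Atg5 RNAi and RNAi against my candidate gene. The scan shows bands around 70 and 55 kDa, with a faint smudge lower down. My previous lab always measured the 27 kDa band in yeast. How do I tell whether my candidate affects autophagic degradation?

Two linked fluorescent proteins can survive together after Atg8a is digested, so your 55 kDa band may be the product you need. Measuring only 27 kDa could make every genotype look inactive. This pattern is known from ammonium chloride-treated Dictyostelium and needs checking in flies: the band should bind anti-mCherry, lack Atg8a and fade with Atg5 RNAi. If so, subtract background and compare I55 / (I55 + I70) across equally starved larvae, where I is anti-GFP intensity. Include free GFP above and below the division line only if it is detectable and Atg5-dependent.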